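Counting helper T cells is the everyday job of a CD4 stain. Take that habit from mouse to rat spleen, though, and you'll count too many, because a large population of B cells there, those of the marginal zone, mostly wear CD4 as well.

Now think of counting microbes with a certain pathway by matching short DNA reads to one of its genes. You can get a far higher figure than another required gene gives, probably because reads from genes with other functions slip in. The mechanisms differ, but both counts trust one criterion to exclude everything else.

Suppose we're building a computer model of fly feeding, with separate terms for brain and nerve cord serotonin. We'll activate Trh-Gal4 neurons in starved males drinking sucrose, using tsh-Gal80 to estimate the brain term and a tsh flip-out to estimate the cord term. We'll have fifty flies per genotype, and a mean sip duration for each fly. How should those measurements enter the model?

Ask what entitles a neuron to go in the cord column. It has passed one criterion, tsh, which is our CD4, or our sequence match. If brain neurons pass too, the cord term absorbs their influence. They might even be active in both genotypes, so that adding the terms counts them twice.

And some brain neurons can pass: a few in the lateral subesophageal cluster, or SEL, and the posterior lateral protocerebral cluster, or PLP. Going by position alone, those SEL cells are sugar-responsive ones. So image the effector with a serotonin stain in several flies of each genotype, and count those clusters. Fit one effect per genotype, without assuming that they sum to the whole. Enter the flip-out's longer sips as "cord plus SEL plus PLP", and leave the cord term unestimated until you've retested with the brain expression confirmed absent.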